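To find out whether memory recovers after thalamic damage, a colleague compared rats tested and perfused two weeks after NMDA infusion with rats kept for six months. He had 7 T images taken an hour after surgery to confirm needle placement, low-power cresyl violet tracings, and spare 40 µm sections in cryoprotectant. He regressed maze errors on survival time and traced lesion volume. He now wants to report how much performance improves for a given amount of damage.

Remeasure every lesion with NeuN before interpreting the regression. Cresyl violet labels glia along with neurons, and low-power tracing finds only around half the neuronal loss. The shortfall grows over months, probably as gliosis subsides. His model could therefore treat a large old lesion as equal to a small recent one and hide real recovery.

He should block the spare sections, incubate them in mouse anti-NeuN at 1:2000 for 18 hours at room temperature, and follow with biotinylated secondary at 1:500 for an hour, avidin-biotin peroxidase and diaminobenzidine. Starting at random, he should outline the neuron-free area, gliosis included, on every fourth section. Summed area times 0.16 mm gives the volume for refitting the model. If tissue has collapsed, he also needs spared volumes relative to shams.

The early scans cannot substitute. One-hour T2 brightness shows which infusions worked, but it overshoots final size about fivefold, too inconsistently to rescale.

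Not every laboratory finds the same staining bias, so he should check the ratio between stains within each survival group.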